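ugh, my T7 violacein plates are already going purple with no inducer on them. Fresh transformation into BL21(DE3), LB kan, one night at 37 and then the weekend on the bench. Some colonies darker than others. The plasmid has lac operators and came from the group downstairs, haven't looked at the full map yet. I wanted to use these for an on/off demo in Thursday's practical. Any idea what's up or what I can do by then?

This is most likely ordinary BL21(DE3) leak, and glucose should help by Thursday. The strain makes some T7 polymerase without inducer, especially in stationary phase, and a weekend gives pigment plenty of time to build up. Also check the map for lacI, because without it, multicopy operators can soak up the host's repressor.

1. Today, restreak three or four pale purple colonies on LB kan with and without 1% glucose. Avoid pure white ones, which may be pathway mutants.
2. Alongside, test induction on LB kan with 0.02 and 0.1 mM IPTG. Keep it low, since strong induction can stop growth. Grow everything at 30°C, which suits violacein better than 37°C.
3. As a backup, especially if lacI is missing, transform BL21(DE3) pLysS today, adding chloramphenicol at 34 µg/mL. Its T7 lysozyme inhibits the stray polymerase.
4. By Wednesday morning, streak the best clone on glucose for off and IPTG without glucose for on. Allow 24 hours or more, and refrigerate both plates once the contrast is good.

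If glucose and pLysS both leave it purple, ask downstairs whether there is a constitutive promoter too. For a fallback, the same plasmid in DH5α should stay white if expression really depends on T7, letting you demonstrate with and without polymerase. Photograph your best test plates as insurance.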